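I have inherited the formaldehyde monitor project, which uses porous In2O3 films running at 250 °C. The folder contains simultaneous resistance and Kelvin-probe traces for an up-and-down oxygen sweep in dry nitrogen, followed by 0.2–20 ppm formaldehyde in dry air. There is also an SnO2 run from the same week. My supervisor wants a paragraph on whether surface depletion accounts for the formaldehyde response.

My first instinct is to treat the oxygen sweep as pure band bending, but dryness does not guarantee that. Work function also includes electron affinity and the bulk Fermi position. Flame-made, undoped γ-WO3 can give a non-monotonic oxygen relation, possibly through molecular adsorption, while still responding log-linearly to an analyte. That explanation is unproven, and I cannot tell how our In2O3 behaves without looking.

I'll start by confirming that the SnO2 run looks classical. Then I'll graph our film's R and φ individually against oxygen. Both must climb reversibly, with ln R linear in φ. If so, I have a reference. If not, I'll leave the sweep unfitted, because any slope would reflect my choice of points.

Either way, formaldehyde gets its own fit: ln(R/R_air) = Δφ/(mkT), where kT is 45.1 meV. Should oxygen fail, my paragraph will rest on this slope. A line with m around one would be consistent with depletion, without proving constant affinity. A much smaller m would send me to the noise floor and then to spectroscopy.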